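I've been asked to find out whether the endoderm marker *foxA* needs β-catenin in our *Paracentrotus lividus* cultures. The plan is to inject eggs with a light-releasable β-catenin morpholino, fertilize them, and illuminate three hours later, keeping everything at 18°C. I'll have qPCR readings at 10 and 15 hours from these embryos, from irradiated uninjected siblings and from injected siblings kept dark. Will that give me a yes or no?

A hurried reading of this design would wrongly call skeletogenic genes independent. Their transcripts stay near control levels even with release 20 minutes after fertilization, though a block before fertilization removes them. For those genes, I'd need the morpholino active in the unfertilized egg.

But my only target is *foxA*, which reveals its dependence with release as late as four hours at this temperature. Three hours is inside that window, and loss relative to both controls answers my question. I'll run the experiment as planned.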